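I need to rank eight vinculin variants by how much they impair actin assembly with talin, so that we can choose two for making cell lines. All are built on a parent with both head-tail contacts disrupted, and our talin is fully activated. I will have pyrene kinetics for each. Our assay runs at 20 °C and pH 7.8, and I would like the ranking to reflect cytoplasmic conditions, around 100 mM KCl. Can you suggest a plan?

Most people would put all eight into the existing assay with extra KCl. There even the parent pair stops nucleating by 75 mM, so harmless and damaging substitutions would look alike. A ranking needs a working reference, and the activated pair stimulates polymerization strongly in 100 mM KCl at 37 °C and pH 7.0.

Start with the parent under those three settings, adjusting the pH at 37 °C. Include a control at 25 mM KCl, 20 °C and pH 7.8. If the parent fails in both, check the proteins and their activation before spending any variants.

Then test every variant in both conditions, with and without talin, beside actin alone and actin with talin. Divide each maximum rate by the actin-only rate from the same condition, and compare with the parent. Check the preparation of any variant that fails everywhere.

This ranks stimulation of polymerization, and assigning a defect to nucleation would take TIRF filament counts. Shortlist from the warm ranking, repeat with profilin while expecting much smaller signals, and then choose your two.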